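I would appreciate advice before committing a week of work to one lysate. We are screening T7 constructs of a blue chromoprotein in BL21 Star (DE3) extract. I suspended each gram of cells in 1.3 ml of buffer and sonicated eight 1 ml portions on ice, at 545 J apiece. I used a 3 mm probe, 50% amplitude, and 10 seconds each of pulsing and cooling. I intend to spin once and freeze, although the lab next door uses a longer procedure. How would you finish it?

Most people would clarify this strain's lysate and freeze it at once, and here that is the right choice.

The shortcut becomes costly when cells get roughly double the sonication energy they need. Under your conditions, that means about 1,070 J/ml. The extract then makes less protein, T7 promoter notwithstanding, and benefits from run-off, in which the supernatant sits at 37°C for an hour and is centrifuged again. That is why I look at the energy as well as the strain before answering.

You put 545 J into each milliliter, and the optimum for your probe, volume, and cell density is about 540 J/ml. The harsh lysis that would call for the longer procedure did not occur.

Go ahead and add DTT to a final 3 mM. Spin for 10 minutes at 4°C and 12,000 × g, collect the supernatants without disturbing the pellets, and flash-freeze single-use aliquots. Note the dose on the box so that you can match it next time, and begin your chromoprotein screen.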